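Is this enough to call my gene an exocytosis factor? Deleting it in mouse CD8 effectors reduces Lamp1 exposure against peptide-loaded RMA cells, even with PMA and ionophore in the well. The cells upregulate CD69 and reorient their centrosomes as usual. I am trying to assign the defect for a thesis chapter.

Test target contact before making that claim. The drugs get around TCR signalling, but vigorous degranulation still depends on integrins, whose failure to bind or pull can leave CD69 and centrosomes normal.

Run drugs without targets and subtract that Lamp1 value from the drugs-plus-targets value. Losing only the remainder suggests defective contact. Losing the drugs-only response suggests defective secretion, provided controls clearly respond. Also count conjugates per total T cells by flow.

Experience across labs is mixed, so check whether LFA-1 blockade removes the remainder in your own control cells.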